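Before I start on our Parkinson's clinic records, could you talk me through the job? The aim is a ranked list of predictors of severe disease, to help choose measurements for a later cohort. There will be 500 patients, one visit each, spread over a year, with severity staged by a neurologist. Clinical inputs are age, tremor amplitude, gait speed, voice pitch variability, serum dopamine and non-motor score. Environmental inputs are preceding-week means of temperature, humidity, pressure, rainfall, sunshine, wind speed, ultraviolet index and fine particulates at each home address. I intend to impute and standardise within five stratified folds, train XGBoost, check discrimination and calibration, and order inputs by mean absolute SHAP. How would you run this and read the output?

Consider what a patient goes through before becoming a row of data. The preceding week is spent largely indoors, with a disease that has developed over years. Heat or cold may alter symptoms, but will rarely shift the stage. Temperature, sunshine and ultraviolet index move together, so XGBoost could divide their credit arbitrarily. To change the shortlist, however, they would need substantial credit to divide, which is unlikely. Gait, tremor, voice and non-motor burden reflect partly distinct systems, and their probably moderate correlations should swap neighbouring ranks without burying a strong predictor.

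On the day, the patient takes medication, travels and waits. Levodopa rises and falls over a few hours, changing tremor and gait. This would seriously distort the ranking if staging and measurement often caught different medication states. Within one visit it more likely adds noise, small beside the gait difference between mild and severe disease.

Dopamine in the blood sample comes from peripheral sources, including administered levodopa, and can oxidise while the tube clots and waits. Delay would weaken its signal, while heavier treatment could link it to severity. Its rank therefore needs checking against dose and timing, and does not measure brain dopamine.

The plan can run as intended. Define severe disease beforehand, use shallow, regularised trees, and keep imputation and tuning inside the training folds. Standardising is harmless but unnecessary. Check held-out discrimination and calibration against penalised logistic regression, then calculate SHAP on held-out patients, reporting rank ranges across folds and the combined weather contribution. Expect clinical measures to lead, probably gait speed, partly because staging itself depends on mobility, with weather in a loosely ordered tail. Carry forward the consistently high inputs as markers of current severity, leaving the later cohort to establish whether they predict progression.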